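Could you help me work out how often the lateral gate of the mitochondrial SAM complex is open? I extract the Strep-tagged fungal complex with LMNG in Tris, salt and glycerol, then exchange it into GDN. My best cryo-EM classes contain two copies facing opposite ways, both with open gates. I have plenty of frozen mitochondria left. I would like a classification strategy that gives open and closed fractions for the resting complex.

In detergent, SAM complexes can pair upside down through exposed barrel edge strands, and the gates in these artificial dimers are open. Your classes fit that description, so counting them would confuse pairing with resting behavior. Discarding them wastes much of your sample. Make a new preparation with arginine present from the moment of extraction, since it is not known to separate existing pairs.

1. Split the membranes, and process one portion without arginine as a control. Work cold, and check the pH after adding arginine.
2. Suspend at about 10 mg/mL protein in 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 10% glycerol, 200 mM arginine and protease inhibitors. Add LMNG last, to 2%, and mix for 1.5 hours.
3. Clarify, bind to Strep-Tactin, and wash with 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 1 mM EDTA, 200 mM arginine and 0.02% GDN.
4. Elute with that buffer plus 2.5 mM desthiobiotin.
5. Leave arginine out for size exclusion, using 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN. Concentrate to about 5–6 mg/mL.
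6. Compare both portions by blue-native PAGE, including the final concentrates, and confirm every subunit by SDS-PAGE. The best dose is unsettled, so use the lowest that gives mostly single copies.

Arginine probably weakens nonspecific contacts, but expect some pairs to survive. If it helps too little, screen other additives on purified protein from 20 to 95 °C at 1 °C per minute, following unfolding and aggregation against buffer and water controls. Test each hit from extraction onward with the same native gel.

Then collect new images, set aside residual dimers in two-dimensional classification, and classify the single complexes around the gate. Report the fractions as estimates for detergent-purified SAM, since the balance in a membrane may differ.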